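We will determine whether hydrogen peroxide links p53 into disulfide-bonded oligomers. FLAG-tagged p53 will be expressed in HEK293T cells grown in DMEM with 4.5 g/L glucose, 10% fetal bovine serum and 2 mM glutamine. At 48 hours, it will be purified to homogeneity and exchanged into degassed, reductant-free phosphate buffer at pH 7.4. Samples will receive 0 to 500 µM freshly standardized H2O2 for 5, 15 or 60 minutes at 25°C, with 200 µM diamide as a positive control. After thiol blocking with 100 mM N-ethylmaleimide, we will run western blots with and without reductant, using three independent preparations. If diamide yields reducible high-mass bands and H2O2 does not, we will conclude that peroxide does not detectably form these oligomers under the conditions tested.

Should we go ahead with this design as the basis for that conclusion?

A negative result would mislead most seriously if the peroxide disappeared before it met p53. Pyruvate, which some DMEM contains, destroys peroxide, as do serum components and cellular catalase and peroxiredoxins. Here, however, treatment follows purification to homogeneity and buffer exchange, so those scavengers should be gone, along with any reductant used during purification. The same reasoning disposes of SV40 large T antigen, which binds p53 in HEK293T cells but would not remain in a homogeneous preparation. Fresh standardization excludes a decayed stock.

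The cysteines have several possible fates once oxidized. They could pair within one p53 chain, or pass through sulfenic acid to sulfinic and sulfonic acids that cannot form disulfides. Either outcome would leave p53 oxidized but unlinked, which is consistent with the proposed conclusion, since it concerns oligomers alone. The dose range and three time points also make it unlikely that linkage at mild exposure would be hidden by overoxidation at the harshest one.

Disulfides could also form or rearrange when the protein is denatured, but 100 mM N-ethylmaleimide should cap free thiols quickly, and the untreated sample will reveal any background linkage. Ordinary p53 tetramers should separate in SDS, while the reduced lanes distinguish disulfides from other covalent links. Very large products might fail to enter the gel, but substantial loss by that route should appear as a weakened monomer band that recovers on reduction. Diamide bands would show that the preparation has linkable thiols and that linked products can survive handling, transfer and detection.

In cells, peroxide might oxidize p53 through a relay protein absent from this system. That would matter for a claim about cellular behavior, but the authors restrict theirs to detectable products under the conditions tested. I am confident that the design, repeated across three independent preparations, supports that conclusion, and I recommend going ahead as written.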